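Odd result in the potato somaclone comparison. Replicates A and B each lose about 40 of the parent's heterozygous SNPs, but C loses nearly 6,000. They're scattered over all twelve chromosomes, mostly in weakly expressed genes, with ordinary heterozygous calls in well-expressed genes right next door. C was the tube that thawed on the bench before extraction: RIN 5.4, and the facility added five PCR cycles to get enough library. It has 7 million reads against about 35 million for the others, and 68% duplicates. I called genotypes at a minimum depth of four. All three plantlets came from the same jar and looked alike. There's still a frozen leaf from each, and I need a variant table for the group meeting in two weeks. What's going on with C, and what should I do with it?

C almost certainly has allelic dropout from a low-complexity library, and I'd remake it from the frozen leaf now. The thaw left few intact RNA molecules, and the extra PCR cycles copied those repeatedly. Even four independent reads miss one allele of a balanced heterozygote one time in eight. If your potato is tetraploid, they miss a single-copy allele about a third of the time, and duplicates make that worse. Real loss of heterozygosity would run in blocks and take the well-expressed neighbors with it.

For the next two weeks:

- Extract C's leaf this week, grinding it in liquid nitrogen and getting it into lysis buffer before it thaws. Aim for a RIN of at least 7, and keep some tissue back for DNA.

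- Ask for the same library preparation as A and B, with normal cycling and about 35 million reads, and confirm the turnaround today. Sequencing the old library deeper would mostly buy more duplicates.

- Meanwhile, mark duplicates and recall every sample at the correct ploidy. Require about 20 nonduplicate reads in both parent and plantlet, or 30 for a tetraploid, and record anything below that as missing.

- For a quick confirmation, plot the fraction of heterozygous sites lost against deduplicated depth. C's losses should pile up at the low end and largely vanish under the new filter.

Build the meeting table from A and B, with allele counts beside each genotype, and label C as being repeated because of RNA degradation. Add the new C if it arrives in time. If the second extraction is also poor, you can still genotype your shortlisted sites from its DNA by amplicon sequencing.

The 40 or so losses in A and B came through the same permissive filter, so expect some of those to disappear too. Lead with any that survive in both plantlets or cluster along a chromosome, and call them candidates until they're checked in DNA, since silencing of one allele looks the same in RNA.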